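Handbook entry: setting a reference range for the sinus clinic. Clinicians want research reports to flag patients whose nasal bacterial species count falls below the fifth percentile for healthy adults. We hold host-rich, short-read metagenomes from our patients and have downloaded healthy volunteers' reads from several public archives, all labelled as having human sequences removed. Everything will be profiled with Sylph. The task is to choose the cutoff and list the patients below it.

Species counts from host-rich reads depend heavily on how human sequences were removed. Unpaired, very-sensitive-local Bowtie2 can lower them by around two-thirds, even after default cleaning. A cutoff from lightly filtered volunteers could therefore flag many ordinary patients.

1. Establish each source's alignment settings, because "human sequences removed" does not mean equivalent processing. Request earlier files where only strictly filtered reads are public, since discarded reads cannot be restored.
2. Process patients and volunteers against T2T-CHM13 under both default end-to-end and unpaired `--very-sensitive-local` settings, retaining complete pairs. This gives two internally comparable collections.
3. Profile them alike and calculate each sample's loss, 1 − (sensitive count / default count). Stable Bray-Curtis values and good viral recovery cannot substitute, as both miss rare bacteria dropping out.
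4. Derive a fifth percentile within each collection. Do not simply divide one cutoff by three, because that rough factor has limited support and losses may vary by sample.
5. Flag patients against the matching cutoff and mark disagreements as uncertain. Neither filter is known to give the true count.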